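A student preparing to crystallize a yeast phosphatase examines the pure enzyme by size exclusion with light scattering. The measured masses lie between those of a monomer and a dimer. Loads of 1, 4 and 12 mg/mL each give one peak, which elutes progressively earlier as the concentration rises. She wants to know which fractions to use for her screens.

A molecule's elution time reflects its size averaged over the run. If it rarely switches state, monomers and dimers form separate peaks. Cold ageing may then enrich the dimer, and separating just before screening matters because only one fresh pool might crystallize.

If it switches many times, every molecule travels at an averaged speed. Higher concentration favours dimer, so the single peak moves earlier, as hers does. It follows that any fraction will re-equilibrate before reaching a drop. She should pool the whole peak, concentrate it and screen as usual.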